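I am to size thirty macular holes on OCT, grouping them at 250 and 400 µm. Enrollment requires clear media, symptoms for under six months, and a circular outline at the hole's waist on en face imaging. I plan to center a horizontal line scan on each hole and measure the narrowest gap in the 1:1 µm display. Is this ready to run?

Cataract blurring the edges is the obvious concern, but these eyes will all have clear media.

What gives me pause is that I am cutting every opening in one preset direction. That shortchanges an elongated shape whenever its long axis lies elsewhere. The minimum linear diameter is the narrowest gap in the widest meridian, and in an ordinary series that meridian is off-horizontal about three times in four. Horizontal readings then run low, and borderline holes drop a group.

However, the error needs width to vary with direction. My holes must be circular at the waist to be enrolled, so a centered horizontal section is as wide as any other. The plan is ready. I will measure each gap parallel to the pigment epithelium, avoid any operculum, and assign groups from the unadjusted values.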